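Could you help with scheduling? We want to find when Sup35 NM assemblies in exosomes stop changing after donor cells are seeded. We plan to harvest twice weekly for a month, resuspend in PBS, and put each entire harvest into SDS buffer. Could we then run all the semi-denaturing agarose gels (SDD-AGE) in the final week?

Your endpoint is an absence of change, judged through one property of a mixed population. Members lacking that property can keep changing while the signal holds steady. Marine biologists face something comparable when counting the symbiont Richelia by its orange glow: in some diatoms it is red, for reasons unknown, and goes uncounted.

Your equivalent of orange is being a sizeable, SDS-resistant polymer. Fragile assemblies dissolve and small ones resolve poorly, so you might place the plateau too early, with no intact material left to check.

Exosomes that look identical by SDD-AGE can differ markedly in small oligomers, so add a step to every harvest day. Before detergent, cross-link an aliquot with 0.005% glutaraldehyde for 15 minutes at 37°C, then quench with Tris. Analyse these aliquots by SDS-PAGE and blotting at matched NM loading, and follow the oligomer fractions over time. Schedule parallel harvests from cells with only soluble NM too. Their exosomes can smear when their lysate does not, and you need that baseline to interpret your time course.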